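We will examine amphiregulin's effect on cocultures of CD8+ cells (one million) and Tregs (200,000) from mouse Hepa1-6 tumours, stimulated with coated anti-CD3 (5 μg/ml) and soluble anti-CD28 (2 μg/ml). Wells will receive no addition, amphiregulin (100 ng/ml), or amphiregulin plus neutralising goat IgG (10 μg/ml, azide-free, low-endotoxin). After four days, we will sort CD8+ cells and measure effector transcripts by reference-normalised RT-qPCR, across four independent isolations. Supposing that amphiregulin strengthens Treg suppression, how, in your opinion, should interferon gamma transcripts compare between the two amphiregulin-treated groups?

If amphiregulin strengthens suppression, I expect it to lower interferon gamma transcripts in the CD8+ cells, and blocking it should relieve that effect. Sorting and reference normalisation mean that I am comparing expression within those cells, largely independently of how many survive.

I do wonder whether goat IgG could raise the transcripts by itself, since only one group receives it. To mimic neutralisation, it would have to stimulate cells appreciably beyond the strong anti-CD3 and anti-CD28 signals. That seems unlikely at 10 μg/ml: the preparation is azide-free and low in endotoxin, and purified T cell cultures contain few Fc-receptor-bearing accessory cells. A matched normal goat IgG well would document this, but its absence doesn't change my prediction.

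Is there enough antibody? I estimate roughly 67 nM IgG against 5–10 nM amphiregulin. That is a reasonable excess for a neutralising reagent, and incomplete blockade would narrow the difference without reversing it.

I therefore expect interferon gamma transcripts to be higher with amphiregulin plus neutralising antibody than with amphiregulin alone. They should return towards the no-addition level, and could slightly exceed it if the antibody also blocks amphiregulin made by the Tregs.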